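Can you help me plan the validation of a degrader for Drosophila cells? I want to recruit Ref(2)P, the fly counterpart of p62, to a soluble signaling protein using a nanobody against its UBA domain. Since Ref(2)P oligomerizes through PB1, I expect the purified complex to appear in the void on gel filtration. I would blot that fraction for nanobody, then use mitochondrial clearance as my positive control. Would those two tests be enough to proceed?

Blotting the void and showing mitochondrial clearance is the usual route, but it assumes that assembly survives binding and that one cargo predicts another. One ubiquitin-competitive UBA nanobody breaks up purified human p62 oligomers despite binding far from PB1. In HeLa cells, a degrader built from it can clear mitochondria while failing on soluble cargo. Lost assembly is the probable cause, though blocked ubiquitin binding could also account for it. Whether your fly protein and nanobody behave this way needs testing.

Give the assembly check priority. Using the human protein's conditions as a starting point, combine 12.5 µM Ref(2)P with 0–8 molar equivalents of nanobody for 2 h at 4 °C. Apply 10 µL to a Superdex 200 5/150 column at 0.3 mL/min. Include nanobody alone and 50 µM of an assembly-defective PB1 mutant. Model that on human K7A/D69A by alignment, and verify that it runs late.

Collect the entire run and examine it on gels, making sure protein has neither precipitated nor been cleaved. If intact Ref(2)P moves later as nanobody increases, the oligomers are being disrupted. If nanobody-bound Ref(2)P stays in the void, large assemblies survive.

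In cells, compare mCherry-GFP reporters that are soluble, multimerized, self-oligomerizing or mitochondrial. Measure red-only puncta and protein loss at 72 h. Alongside the degrader, express Ref(2)P fused directly to your targeting module. The extra lines are worth making, because clearance by that fusion alone points to a limitation of the binder instead of undegradable cargo. Confirm any clearance with Ref(2)P and Atg5 knockouts.

If assemblies survive and the soluble reporter is cleared, move on to your signaling protein. If they are disrupted, first try a nanobody that preserves both assembly and ubiquitin binding, and put it through the same tests.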